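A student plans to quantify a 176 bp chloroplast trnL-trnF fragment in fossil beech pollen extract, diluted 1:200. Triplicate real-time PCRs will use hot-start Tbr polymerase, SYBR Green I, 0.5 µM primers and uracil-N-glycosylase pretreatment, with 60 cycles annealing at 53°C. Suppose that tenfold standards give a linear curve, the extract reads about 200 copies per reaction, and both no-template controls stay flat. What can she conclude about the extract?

She can conclude that the diluted extract contains about 200 amplifiable copies of the trnL-trnF fragment per reaction. That corresponds to roughly 40,000 copies in the same volume of undiluted extract, and dividing by the template volume added gives copies per microlitre.

The linear standard curve allows threshold cycle to be converted to starting copy number, provided her sample falls within its range. Two hundred copies is well above the level at which random sampling makes replicates erratic, and the 1:200 dilution should make inhibition by substances from the fossil material slight. The flat controls argue against contaminated PCR reagents, while uracil-N-glycosylase removes carryover from earlier uracil-containing products.

SYBR Green reports any double-stranded DNA, so it is reasonable to ask whether primer dimers or other products inflate the figure. To do so, they would have to contribute substantial fluorescence by the time the sample crosses threshold, at roughly cycle 30 to 33. The no-template controls contain the same primers and give dimers every opportunity to form, yet they stay flat for 60 cycles. Dimers are therefore not a credible explanation. Mispriming on other DNA in the extract would need two suitably placed sites and amplification efficient enough to rival the true target, which is unlikely with hot-start enzyme and such dilute template. The routine melt curve at the end of the run can confirm that the product matches the standards.

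The word amplifiable defines what she has measured. Molecules broken within the 176 bp, or carrying uracil from cytosine deamination and so removed by the pretreatment, are not counted, and the assay does not date the molecules it detects. Her result is a sound estimate of the intact, PCR-ready target in the extract.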